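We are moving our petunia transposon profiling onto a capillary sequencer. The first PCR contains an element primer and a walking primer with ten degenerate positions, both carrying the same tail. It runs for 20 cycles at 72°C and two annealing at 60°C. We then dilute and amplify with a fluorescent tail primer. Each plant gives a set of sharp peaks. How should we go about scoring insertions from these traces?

An element junction requires the walker to prime once, whereas an unrelated fragment requires it to prime twice. With priming probability p, their yields scale roughly as p and p². Both would fluoresce, but discounting peaks for that reason overlooks how small p probably is.

Score reproducible peaks as junctions, and hold the 60°C stage at two cycles, since extending it to boost signal builds background. Evidence beyond maize is lacking, so confirm that either first-round primer alone yields no sharp peaks after reamplification, and clone and sequence a few products.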